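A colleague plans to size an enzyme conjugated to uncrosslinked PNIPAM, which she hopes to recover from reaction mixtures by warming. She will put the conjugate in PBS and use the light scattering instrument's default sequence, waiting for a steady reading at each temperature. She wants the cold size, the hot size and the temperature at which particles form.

Most people would start with that default, but slower heating gives larger protein–PNIPAM particles in PBS, so the waiting changes the answer. She should measure at 25 °C, jump directly to 60 °C, remeasure and report the heating rate achieved. Particle formation should be located separately, using 1 °C steps from 30 to 36 °C.

Free PNIPAM aggregates for hours in hot PBS, so upward drift in her conjugate may be aggregation too. I recommend replacing the wait with a prompt, fixed-delay reading, adding a water control, and documenting the medium and time since heating.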